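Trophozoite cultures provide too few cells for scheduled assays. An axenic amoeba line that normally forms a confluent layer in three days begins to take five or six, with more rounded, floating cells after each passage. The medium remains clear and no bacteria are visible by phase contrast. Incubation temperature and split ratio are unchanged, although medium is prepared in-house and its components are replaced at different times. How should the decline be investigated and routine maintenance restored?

The likeliest cause is a medium component that has deteriorated or changed lot. Assuming this is Entamoeba in TYI-S-33 or similar, suspect the serum, yeast extract or peptone first, followed by oxidized cysteine and ascorbate or old vitamins.

1. Protect the line. Keep backup tubes, locate frozen stocks and postpone assays, since stressed cells may behave differently.

2. Compare the onset of the decline with lot numbers, opening dates and medium preparation records.

3. Split one culture equally into duplicate tubes of current medium, freshly made medium from the same ingredients, and proven medium, borrowed if necessary. Count attached and floating cells at 48 and 72 hours for two or three passages. Recovery in both alternatives indicates aging medium, while recovery only in proven medium implicates an ingredient or preparation.

4. If ingredients are implicated, substitute them individually, starting with whichever changed just before the decline. Replace the one whose substitution restores growth.

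5. Check preparation alongside this. TYI-S-33 should be at pH 6.8, with 10 to 15% adult bovine serum inactivated at 56°C for 30 minutes. Use fresh reducing agents, avoid prolonged autoclaving, and keep tubes nearly full and tightly capped. Disposable tubes and another water source will test for detergent residue and poor water.

6. If growth stays poor in proven medium, run a mycoplasma PCR and aerobic and anaerobic sterility cultures, because clear medium does not exclude contamination. Replace a contaminated or persistently slow line with an early frozen stock or a new culture.

During recovery, pour off the floaters, chill in fresh medium on ice for five to ten minutes to release attached cells, and seed at about twice the usual density. Passage in late log phase. Resume assays once the normal split reaches confluence in three days for three successive passages.

To prevent a recurrence, refrigerate complete medium in the dark, use it within about a week, and test each new lot before the old one runs out.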